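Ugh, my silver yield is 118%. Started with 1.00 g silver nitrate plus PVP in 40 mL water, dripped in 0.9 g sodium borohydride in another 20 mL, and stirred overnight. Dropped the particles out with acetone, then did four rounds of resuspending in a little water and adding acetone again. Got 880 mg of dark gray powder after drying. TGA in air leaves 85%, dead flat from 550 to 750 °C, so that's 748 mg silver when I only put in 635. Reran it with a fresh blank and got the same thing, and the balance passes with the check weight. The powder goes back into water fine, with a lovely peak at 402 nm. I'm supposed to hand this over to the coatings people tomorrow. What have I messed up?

Your extra mass is almost certainly sodium borate. That much borohydride can leave about 1.6 g of sodium metaborate, which is poorly soluble in acetone, so it came down with the particles in every wash. It survives TGA and doesn't show at 402 nm. Your particles are probably fine, but the residue includes at least 113 mg of something else, and the powder is at most 72% silver.

For a quick check, soak the TGA residue in a little warm water and test the pH. Around 10 or above supports borate, since silver alone leaves it near neutral.

For tomorrow, I'd do this:

1. Keep 200 mg back and disperse the rest in about 30 mL of deionized water.
2. Spin it through rinsed 10 kDa centrifugal filters at about 3,000 to 4,000 g, concentrating five- to tenfold and refilling. Repeat four or five times, until the filtrate conductivity levels off near that of your water.
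3. Recheck the spectrum and dry overnight under vacuum. Ask the coatings people first, as they may prefer a dispersion.
4. Measure the silver directly. Digest duplicate 50 mg portions, or equivalent aliquots, in nitric acid in the hood and run ICP or AA. Alternatively, boil off the nitrogen oxides, cool, and titrate with 0.05 M thiocyanate using ferric alum indicator. Avoid hydrochloric acid, which precipitates silver.

Without filters, dialyze in 10 kDa tubing against 2 L of water, with four or five changes over one to two days. If the deadline won't move, assay the powder as it is and hand it over labeled with its measured silver content and suspected borate. Do warn them, because borate raises the pH and can gel PVA binders.

Next time, about 0.3 g of borohydride in fresh, ice-cold solution is plenty, and a membrane wash should replace the repeated acetone rounds.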